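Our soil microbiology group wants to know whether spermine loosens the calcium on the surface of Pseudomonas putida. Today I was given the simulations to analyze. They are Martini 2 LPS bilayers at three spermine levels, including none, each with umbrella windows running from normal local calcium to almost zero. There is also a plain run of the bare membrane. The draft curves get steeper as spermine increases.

These curves come from forcing calcium out of a small patch and reweighting the counts sampled in each window. They therefore include whatever else the patch does in response. With Martini 2 LPS, it may turn glassy, locking sugars, ions and water in place while the count looks beautifully converged. Colistin promotes this. I don't know whether spermine does, or whether this LPS is susceptible, so I need to look before believing the trend.

I'll take an equally long closing segment from each window and average top-down densities of headgroup water, core beads and calcium separately. Crisp water spots are my clearest warning. Alongside those, I'll measure the root mean square fluctuation of lipid A phosphates about their average positions and see where it falls below the plain run's value.

Together these give me a freezing boundary for each spermine level. Only the region fluid in all three can speak to calcium displacement. If that region vanishes, or steepness follows the boundary, I'll tell the group the result is confounded. Either way, I want an atomistic check of its direction.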